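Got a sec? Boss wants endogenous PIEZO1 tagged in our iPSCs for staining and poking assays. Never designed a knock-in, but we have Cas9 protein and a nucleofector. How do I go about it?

I'd put HaloTag on the C-terminus, just before the stop codon, with a short flexible linker. That fusion has been used successfully in human iPSCs, and bright Halo ligands help with such a scarce protein. Medha Pathak's lab has published such lines, so ask about their donor first. If you only need fixed staining, HA or ALFA is easier to insert, using an oligo donor with 40 to 60 base arms, but background may be more troublesome.

Use CRISPOR to choose two or three guides cutting within about 10 to 15 bases of the stop. Sequence that region in your line and test which cuts best. Build a plasmid donor with 600 to 800 bp arms, ensuring that the edit destroys the guide site. Before editing, compare your exact fusion with untagged PIEZO1 by poking transfected PIEZO1-knockout HEK cells, since normal localization doesn't guarantee normal gating.

Complex about 60 pmol Cas9 with 120 pmol synthetic sgRNA for 15 minutes, then nucleofect about a million healthy cells with 2 to 4 µg endotoxin-free donor. On a Lonza 4D, P3 solution with CA-137 is a reasonable start. Plate with ROCK inhibitor. After a week, label with Janelia Fluor 646 Halo ligand and sort single cells into cloning medium. If the signal is too dim, screen about 100 colonies by PCR, or fall back on a removable selection cassette.

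Sequence both junctions using primers outside the arms, check the other allele, and confirm copy number, because a deletion can masquerade as homozygosity. Keep two or three homozygous clones plus unedited sisters, and check karyotype and pluripotency. Compare their poking thresholds, amplitudes and inactivation at −80 mV. Allow about three months.

Make a PIEZO1 knockout from a tagged clone as your control for both staining and poking. And poke the parental cells this week, because if their currents are tiny, you may need to differentiate them, for example into endothelial cells.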